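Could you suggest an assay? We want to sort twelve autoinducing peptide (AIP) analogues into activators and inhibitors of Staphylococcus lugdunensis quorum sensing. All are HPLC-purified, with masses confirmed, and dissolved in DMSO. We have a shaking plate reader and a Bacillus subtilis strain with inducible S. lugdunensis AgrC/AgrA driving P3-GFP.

Synthesis by-products would be the usual concern, but your purification largely answers that. I would think harder about reading one species' receptor in another species' cell. A transplanted receptor can keep its ligands yet respond to them with a different strength, or even in the opposite direction.

This happens to S. aureus AgrC-I in Bacillus, for unknown reasons: the native inhibitor AIP-III, added alone, gives about 70% of the cognate response. For your receptor it is only a suspicion, but if it holds, you would list inhibitors as activators.

So assume that neither direction nor size transfers. First measure fluorescence per OD600 in uninduced cells, and in induced cells with vehicle or saturating cognate AIP. Basal AgrA activity can leave only a twofold window, so titrate the inducer if background is high. Then run every analogue both alone and against cognate AIP, alongside any known inhibitors. One that raises the signal alone but lowers it in competition is a partial agonist in Bacillus and may be a native inhibitor. Settle the important assignments in an S. lugdunensis reporter.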